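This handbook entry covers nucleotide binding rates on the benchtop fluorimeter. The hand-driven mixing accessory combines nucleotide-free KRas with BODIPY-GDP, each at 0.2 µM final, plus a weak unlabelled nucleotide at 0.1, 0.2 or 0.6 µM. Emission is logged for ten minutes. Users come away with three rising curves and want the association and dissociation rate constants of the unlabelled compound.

1. **Always add a ten-minute run without the unlabelled compound**, matching preparation and Mg²⁺. Around a quarter of the KRas may become able to bind only slowly, which mimics competitor release on any instrument.

2. **Fit this run numerically to one-step binding.** Equimolar reactions finish slowly anyway, so only a rise beyond the fitted tail is evidence.

3. **If that rise appears, add N ⇌ R to the two binding reactions.** N cannot bind, and R starts at the fraction ka/(ka + kb), where ka forms R and kb forms N. Omitting the step is predicted to exaggerate the compound's on-rate and can lower its apparent off-rate.

4. **Fit all four curves with common constants**, fixing this probe's off-rate at a separately measured value. The probe-only curve pins down conversion, leaving the concentration series to define the compound's rates.

5. **Chase prebound compound with saturating probe if conversion and replacement have similar speeds**, because the fit separates them poorly.

6. **Repeat the check for each batch.** The non-binding state is inferred from fitting, and its cause is unsettled.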